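A neuroscientist naturally assumes that a nerve terminal which stops staining for alpha-synuclein has lost the protein. Where the protein is aggregating, however, terminals can look empty with one antibody and remain positive with another. The first binds at the margin of the aggregate's core, where packing possibly conceals its site.

Structural biologists likewise find that some antibody fragments bind single subunits of the HIV envelope protein but leave closed assemblies bare, probably because adjoining subunits are in the way. In each case, a target can be present in a form that the probe cannot engage.

**Worked case**

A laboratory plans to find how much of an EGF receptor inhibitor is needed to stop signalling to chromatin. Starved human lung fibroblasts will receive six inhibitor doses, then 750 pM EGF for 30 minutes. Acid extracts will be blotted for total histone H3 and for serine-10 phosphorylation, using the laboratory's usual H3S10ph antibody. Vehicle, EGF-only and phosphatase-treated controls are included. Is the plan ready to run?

Every point on the curve depends on access to one site, and molecules with something obstructing that site will contribute nothing. Here the obstruction is chemical: dimethylation of neighbouring lysine 9 defeats many H3S10ph antibodies. Unlike packing, it survives denaturation. The curve could be flat even if the inhibitor works perfectly, and the phosphatase control would give no warning, since it tests only the signal already visible.

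The plan needs another probe, because in these cells EGF's detectable effect can lie wholly in the doubly modified form, H3K9me2S10ph. As laboratories disagree on this, run a pilot. Confirm that a dual-mark antibody binds K9me2S10ph peptide but not unmodified, K9me2 or S10ph peptides. Compare vehicle and EGF using both antibodies on parallel blots, normalised to total H3. Then keep both in the dose series, and fit the inhibition curve to whichever mark responds.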